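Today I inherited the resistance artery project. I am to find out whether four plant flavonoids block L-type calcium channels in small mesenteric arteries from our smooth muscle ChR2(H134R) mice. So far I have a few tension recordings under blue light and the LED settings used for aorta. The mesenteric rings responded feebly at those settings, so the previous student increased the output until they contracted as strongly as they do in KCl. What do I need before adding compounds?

Light-evoked tension depends on L-type channels only toward the dim end of its range. Toward the bright end, arteries contract almost fully with those channels blocked, apparently because calcium comes through the opsin. Matching the KCl force therefore tells me nothing about matching its mechanism, and I could wrongly dismiss all four flavonoids.

I cannot simply return to the aortic settings either. Mesenteric vessels may express less ChR2 and need a few times more light. The guide values rest on aorta from a single line, so I must locate the boundary myself.

First I will calibrate 470 nm irradiance at the vessel position, using neutral density filters if needed for a steady 0.01 mW/mm². Then I will step up to about 7 mW/mm², crowding my points under 0.2. Each exposure should last seven uninterrupted minutes, given a slow time constant of roughly two minutes.

Next comes the essential part, which is the same series under 1 µM nifedipine. A KCl challenge should produce almost nothing, showing that block is saturating. I will describe each series by T = Tmax/[1 + (EL50/I)^s], taking I as intensity, EL50 as the midpoint, and s as steepness. From those fits I get the blockable share, 1 − T(blocked)/T(control). The last intensity at which that share is at least 95% marks my boundary, and I will choose something dimmer, however modest the force looks.

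If my choice lies above 0.1 mW/mm², I must first show that intracellular pH is stable. ChR2 passes protons and can make the cells more alkaline, which wild-type vessels would never show me.

Then I can test the flavonoids on new rings, having checked their stability in blue light. Nifedipine goes into every session, and appreciable residual contraction means lowering the light. Anything active goes to patch clamp before I call it a channel blocker.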